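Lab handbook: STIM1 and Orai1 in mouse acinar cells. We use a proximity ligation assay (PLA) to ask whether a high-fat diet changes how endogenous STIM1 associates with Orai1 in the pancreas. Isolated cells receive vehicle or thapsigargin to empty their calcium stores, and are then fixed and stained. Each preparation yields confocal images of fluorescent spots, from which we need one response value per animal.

Most people first count spots, but store depletion can enlarge them without adding any. A flat count therefore need not mean unchanged association.

1. Pilot stimulated and unstimulated normal-diet cells, because labs disagree, for untested reasons, on whether counts rise.
2. Fix one threshold from single-antibody controls, because area depends on it.
3. Record each cell's count, integrated intensity and mean spot area (total positive area divided by count), because any could carry the response.
4. Adopt the measure that separates your controls most reproducibly before comparing diets, so the outcome cannot steer your choice.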